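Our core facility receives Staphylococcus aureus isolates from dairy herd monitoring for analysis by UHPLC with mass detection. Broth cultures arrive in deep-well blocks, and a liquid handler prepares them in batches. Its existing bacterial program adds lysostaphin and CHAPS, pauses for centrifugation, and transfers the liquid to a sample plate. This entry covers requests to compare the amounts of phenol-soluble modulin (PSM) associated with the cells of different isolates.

1. Bypass the digestion program. Breaking cells before CHAPS extraction gives lower PSM yields than washing them whole, and changing the detector cannot repair that loss. Binding to released lipids or proteins is suspected but unconfirmed.
2. Pellet 5 ml per isolate, pooling replicate wells as needed. Retain the medium for analysis, since only around a tenth to a fifth of recovered PSM is on the surface.
3. Transfer the undigested cells to tubes and vortex for 10 minutes in 300 µl of 6 M guanidine hydrochloride. Water or concentrated sodium chloride will not release the peptides effectively.
4. Spin at about 20,000g for 5 minutes, then desalt the supernatant, because guanidine suppresses ionization. Process N-formylated standards alongside it to account for cleanup losses.
5. Extract matched whole and digested portions of several isolates with CHAPS. The loss has not been established across strains, so its local size needs measuring.
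6. Issue results as extractable surface peptide. Decline requests for "lysate totals" or "lysate minus wash", because both assume that the cleared lysate retained all the peptide.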